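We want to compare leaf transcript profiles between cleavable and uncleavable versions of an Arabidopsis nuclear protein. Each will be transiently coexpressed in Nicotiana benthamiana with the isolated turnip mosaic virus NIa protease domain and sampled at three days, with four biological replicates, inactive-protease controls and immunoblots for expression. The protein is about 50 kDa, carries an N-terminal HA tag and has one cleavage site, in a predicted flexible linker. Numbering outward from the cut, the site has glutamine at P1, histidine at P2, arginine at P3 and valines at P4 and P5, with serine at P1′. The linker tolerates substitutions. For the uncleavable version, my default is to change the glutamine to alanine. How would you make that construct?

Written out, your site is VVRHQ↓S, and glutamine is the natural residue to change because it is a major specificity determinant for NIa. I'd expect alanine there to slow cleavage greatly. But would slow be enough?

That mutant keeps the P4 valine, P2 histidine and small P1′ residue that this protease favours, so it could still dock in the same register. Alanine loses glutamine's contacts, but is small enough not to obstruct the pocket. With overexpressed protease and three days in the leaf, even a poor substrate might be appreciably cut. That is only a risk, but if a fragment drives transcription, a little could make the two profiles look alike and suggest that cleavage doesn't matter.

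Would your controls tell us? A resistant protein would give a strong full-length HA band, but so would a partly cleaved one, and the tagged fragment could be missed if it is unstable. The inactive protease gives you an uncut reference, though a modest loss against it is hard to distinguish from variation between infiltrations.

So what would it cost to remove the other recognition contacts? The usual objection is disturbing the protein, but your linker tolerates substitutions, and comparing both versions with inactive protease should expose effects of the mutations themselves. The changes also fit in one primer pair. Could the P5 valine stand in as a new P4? In your default mutant, that would mean cutting VVRH↓A. The valine is correctly placed, the arginine gives a basic P2, and your new alanine lands at P1′, where a small residue is preferred. So the very change meant to protect the protein helps build a second site one residue upstream. Its products would look just like the usual ones on a gel.

That site has histidine where glutamine belongs, and no amount of staring at the sequence will tell us how much this matters. What has been found experimentally is that a single alanine can leave this kind of site cleavable, and that changing the histidine as well can remove detectable cutting by the turnip mosaic enzyme. There are few observations behind that, and slippage remains an inference. Still, the histidine is a sensible target either way, since it serves as P2 in one register and P1 in the other.

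I'd therefore turn VVRHQS into VVRAAS, changing histidine and glutamine together and keeping the arginine's charge. Because the HA-tagged piece might be unstable, I'd also tag the C terminus of both versions, and confirm that the mutant yields neither fragment with active protease before you sequence.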